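Measurements that rest on one weak foundation can be unanimous and wrong.

In bacterial classification, close genera may differ at only a few ribosomal gene positions. Errors in lining up the reference sequences can then put an organism in the wrong genus, and changing the tree software won't reveal it, because the faulty input stays the same.

In protein detection, several antibodies can converge on an impostor band, probably because they were raised against much the same fragment. Buying another may only repeat the mistake. Both problems call for evidence that bypasses the shared weakness.

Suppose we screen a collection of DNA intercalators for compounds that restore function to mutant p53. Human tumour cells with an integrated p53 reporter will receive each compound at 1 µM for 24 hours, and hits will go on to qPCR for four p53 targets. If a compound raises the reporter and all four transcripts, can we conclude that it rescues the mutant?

All five signals depend on promoter packaging, much as the trees depend on their alignment, and another primer pair resembles another overlapping antibody. Intercalators that loosen nucleosomes, including doxorubicin, can drive an integrated reporter without p53. At least one also induces native targets, probably through the same loosening. A supposed rescuer might therefore do nothing to the mutant, and confirmation by qPCR would not establish p53 activation. Not every laboratory sees this effect, so check each hit.

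1. Delete the mutant p53 gene, pool clones, and confirm protein loss after treatment.
2. Repeat both assays in mutant, knockout and matched wild-type cells.
3. Include etoposide, which breaks DNA but leaves histones in place. It should activate the wild-type reporter and not the knockout's.
4. Pursue rescue only for induction that disappears when the mutant protein is removed.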